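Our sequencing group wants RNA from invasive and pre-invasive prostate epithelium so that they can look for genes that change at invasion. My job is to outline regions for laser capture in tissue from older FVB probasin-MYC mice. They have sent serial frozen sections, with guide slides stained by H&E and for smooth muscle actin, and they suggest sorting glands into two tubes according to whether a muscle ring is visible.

Sorting by the ring would put pre-invasive RNA in the cancer tube. Cribriform in situ glands in these mice are often almost stripped of muscle, yet usually hold on to some basal cells. Once I pool the tissue, I cannot undo that mistake.

I will therefore stain the sections on either side of each capture section for keratin 5, making sure benign glands are positive. A region goes in the carcinoma tube only if it infiltrates stroma or fat and has no basal cells on either guide. Confined cribriform glands with any basal staining go with the pre-invasive material.

Small buds leaving those glands through muscle gaps deserve a third tube, marked apparent microinvasion, with basal status logged. Hunting for the ugliest nuclei would steer me away from them, since early invasive cells are less atypical than intraepithelial neoplasia.

The support for these distinctions is descriptive. Before cutting anything, I will outline a few slides with and without the keratin guides and see how many regions change tubes.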